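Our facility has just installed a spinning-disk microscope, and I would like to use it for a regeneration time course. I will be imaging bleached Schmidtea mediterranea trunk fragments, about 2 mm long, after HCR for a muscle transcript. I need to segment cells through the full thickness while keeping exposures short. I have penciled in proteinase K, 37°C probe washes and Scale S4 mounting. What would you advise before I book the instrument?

Treat the bleached fragments with DEEP-Clear S1 for 30 minutes at 37°C, wash, and leave out the protease. Short exposures demand bright cells, and digestion mostly buys you penetration alone. S1 markedly increases both brightness and labeling at depth, with nothing gained by digesting too. Move your probe washes to about 23°C for approximately three times the signal, and confirm with a biological negative that it remains specific. Replace Scale S4, which kills HCR fluorescence, with ProLong Glass. Evidence for this recipe is limited, so inspect single deep planes from one fragment first.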